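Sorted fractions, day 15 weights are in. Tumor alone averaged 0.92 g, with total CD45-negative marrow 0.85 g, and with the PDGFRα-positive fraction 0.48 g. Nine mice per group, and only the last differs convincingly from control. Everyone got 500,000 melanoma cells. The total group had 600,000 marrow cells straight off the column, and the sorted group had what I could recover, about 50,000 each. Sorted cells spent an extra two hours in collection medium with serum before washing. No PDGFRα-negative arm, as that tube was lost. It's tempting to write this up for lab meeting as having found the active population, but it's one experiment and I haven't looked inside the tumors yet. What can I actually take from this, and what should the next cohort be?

I can say that the sorted PDGFRα-positive preparation roughly halved tumor weight in one experiment. That makes it a good candidate, but without matched doses, the negative arm or matched handling I can't say the activity is specific to those cells.

Dose is my first concern. The total group got 1.2 marrow cells per tumor cell and the sorted group 0.1. Suppression by fresh CD45-negative marrow can be clear near 0.1 and fade at one or above, so 50,000 unsorted cells might have worked too. That pattern doesn't hold in every lab, so I'll test it directly.

Enrichment could also explain it. CD45-negative marrow off a column is mostly erythroid, and if 1% was PDGFRα-positive, those mice got only 6,000 such cells against 50,000. I'll get the real percentage from the sort file today. If it's near 8%, enrichment isn't the explanation. The main handling worry is the two hours in serum, since carried-over bovine protein could provoke a local immune response. Sorting and bound antibody also differed.

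The next cohort should keep 500,000 melanoma cells and have five arms: tumor alone, 50,000 PDGFRα-positive cells, 50,000 PDGFRα-negative cells, 50,000 total CD45-negative cells, and 600,000 total cells. I'll gate both sorted fractions as live and negative for CD45, Ter119 and CD31, and check their purity. All marrow preparations get the same staining, serum hold and two washes, with the unfractionated cells also passed through the sorter. I'll use about ten mice per arm, randomized and measured blind, with day 15 weight as the primary endpoint. If yield is limiting, the first four arms matter most, and digesting the crushed bones should improve recovery.

If only the positive fraction works, the claim holds up. If total cells work at 50,000 but not 600,000, dose could account for the original gap. If both sorted fractions work, handling or a general stromal effect is likelier, and 50,000 CD45-positive cells would help tell those apart. Later, topping up total cells to contain 50,000 positives could test whether other cells counteract them.

Meanwhile, I'll check the caliper curves for delayed take versus slower growth, and stain any saved tumors with H&E and for Ki67, cleaved caspase-3, CD31, CD8 and Ly6G, since neutrophils may mediate the effect. For lab meeting, I'll show individual weights, labeled with cell doses, under the title "PDGFRα-positive fraction reduces tumor weight in a first experiment."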